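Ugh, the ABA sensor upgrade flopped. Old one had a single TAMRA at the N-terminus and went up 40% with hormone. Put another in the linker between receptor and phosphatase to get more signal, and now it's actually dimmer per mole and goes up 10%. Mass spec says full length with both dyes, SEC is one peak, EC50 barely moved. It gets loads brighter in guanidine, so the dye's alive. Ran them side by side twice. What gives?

Your two TAMRAs are most likely stacking into a dark dimer that stays together when ABA binds, and extra quenching only helps if binding releases it. A second dye that was merely unresponsive would dilute the percentage change but still add light, so being dimmer per mole means it's quenching the first one too. Guanidine pulls them apart, and your mass, SEC and EC50 say the protein itself is fine.

The quickest check is an absorbance scan from 450 to 650 nm of both sensors in buffer, with saturating ABA, and in guanidine. Stacked TAMRA has a strong band near 520 nm at the expense of the usual one near 555 nm. If that survives ABA but disappears in guanidine, you have your answer. Use absorbance, because the dark dimer barely shows in an excitation scan, and take concentrations from the guanidine samples, since stacking distorts the extinction coefficient.

If there's no extra band, the linker dye may be stuck against a tryptophan and draining the first dye by energy transfer. A construct labelled only in the linker would test that, as it should be dim and barely respond.

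Here's the order I'd try things in:

1. Go back to one N-terminal dye and put the domain richer in exposed tryptophan directly after it, since quenching needs contact. Try ATTO520 too. Neither is guaranteed for your pair, so compare with the old sensor. If that already brightens far more in guanidine than with ABA, work on release by shifting the dye.
2. Move the second dye to where binding will force the pair apart. Use the ABA-bound complex structure to pick exposed sites at least 2 to 3 nm apart that can still meet in the open state. Try three or four, because stacking that breaks on binding could beat your 40%.
3. Keep both current sites but put a stiff helical or polyproline spacer between the dyes, or shorten the N-terminal tether. Recheck the EC50, since stiffness can hinder closure.
4. Switch to a sulfonated donor and acceptor, such as Alexa Fluor 488 and 594, and read a FRET ratio. They stack much less, though you'll need two site-specific labelling chemistries and a real distance change.

Meanwhile, keep using the single-dye sensor, as 40% is respectable for this design. If you only wanted more counts, raise its concentration, staying well below the EC50.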